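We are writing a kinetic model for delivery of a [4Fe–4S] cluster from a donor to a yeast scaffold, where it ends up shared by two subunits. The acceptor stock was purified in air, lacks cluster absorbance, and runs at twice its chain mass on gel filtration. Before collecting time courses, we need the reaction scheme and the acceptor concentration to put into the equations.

Both depend on what the stock contains. Let P be a subunit, M a stray colorless metal and C the cluster. A column cannot distinguish P₂, P₂M and P₂C. Absorbance eliminates only P₂C, and reductant eliminates only disulfides. Two schemes therefore survive:

P₂ + C → P₂C, with acceptor at half the subunit concentration.

2P + C → P₂C, with acceptor at the full subunit concentration, but blocked as P₂M in our stock.

In the second case, untreated protein could give rates that reflect metal release. That case makes three testable predictions.

First, removing M yields P. Incubate overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, then compare size with untreated stock at matched concentration in degassed, reducing buffer. Since M is hypothetical, measure metals before and after.

Second, removing the ligands yields P. A folded mutant with alanines replacing the bridging cysteines should always be monomeric.

Third, supplying C yields P₂C. Anaerobic iron, sulfide and DTT should turn some chelator-free monomer into colored dimer.

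If these hold, adopt the second stoichiometry and measure transfer with stripped monomer. If pairing survives mutation and confirmed metal removal, favor the first.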